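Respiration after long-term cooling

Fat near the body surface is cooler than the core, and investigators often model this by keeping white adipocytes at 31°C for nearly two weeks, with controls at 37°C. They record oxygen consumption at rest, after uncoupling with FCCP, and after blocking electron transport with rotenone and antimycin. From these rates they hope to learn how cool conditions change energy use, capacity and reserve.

The most consequential choice is the temperature of the instrument. A common setting of 37°C seems impartial, and it does reveal the basal increase, which is around 2.5-fold whether cells are measured warm or cool. However, the greater FCCP-stimulated maximum that adapted cells display at 31°C can disappear at 37°C. A raised baseline beneath an apparently fixed maximum is then easily mistaken for reserve sacrificed during adaptation.

A sound experiment therefore has four conditions, with each culture measured at each temperature. Give the cells about 90 minutes to equilibrate without CO2, and optimize FCCP for every condition from a starting dose of 1 µM. Deduct the inhibitor-resistant rate from the resting and peak rates, normalize to DNA, and take their difference as reserve. Compare groups at matching assay temperatures, and test each parameter for an interaction between culture and assay temperature. Where only 37°C readings exist, equal maxima leave capacity and reserve undecided.

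This guidance rests on mouse cultures from a single laboratory, so use the four conditions to check your own cells. It does not extend to brief cooling or UCP1-driven thermogenesis.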